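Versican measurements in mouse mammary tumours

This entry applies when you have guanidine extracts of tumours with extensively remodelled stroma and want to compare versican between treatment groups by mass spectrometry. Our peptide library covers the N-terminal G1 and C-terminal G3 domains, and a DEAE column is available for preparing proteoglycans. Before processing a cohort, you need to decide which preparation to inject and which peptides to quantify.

Make these two choices together, and use unfractionated extract for total extractable G1. Cleavage releases versikine, a G1 fragment without glycosaminoglycans, which elutes before the high-salt peak. Losing it can cost more signal than the cleanup gains. The evidence is limited and comes from aneurysmal aorta, so run this pilot on a few tumours. Where cleavage is slight, G1 may still be enriched.

1. Dialyse into buffer containing 150 mM NaCl at pH 7.5, and set some extract aside. Guanidine interferes with binding, and without the reserved portion you cannot measure gain or loss.
2. Elute the DEAE column with a salt gradient. Save the flow-through, early peak (about 250–600 mM) and late peak (650–900 mM), so that fragments remain traceable. Place the boundaries using absorbance at 280 nm and dimethylmethylene blue.
3. Give every sample the same deglycosylation, trypsin digestion and peptide load, so that differences reflect fractionation. Do not expect GluC to improve coverage.
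4. Add up intensities in 50-residue windows and plot log2(late peak/extract) over the domain map. Use repeated-measures ANOVA with Bonferroni correction, because the preparations come from the same tumours. Mapping matters because falling G1 and rising G3 can cancel in a protein total. Gaps in the chain attachment regions are normal.
5. Read each ratio, before taking its logarithm, as roughly the recovery of that region divided by the recovery of total protein. A value below one favours the extract. Background removal offers little cushion, as overall proteoglycan enrichment may be only about threefold.
6. Blot the fractions. Versikine should favour the extract and early peak, while large versican, biglycan and decorin should favour the late peak. This tells fragment separation apart from column failure.
7. For chain-bearing versican, test both G3 and G1 in the late peak. Report each separately, since G3 does not prove that a molecule is intact.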